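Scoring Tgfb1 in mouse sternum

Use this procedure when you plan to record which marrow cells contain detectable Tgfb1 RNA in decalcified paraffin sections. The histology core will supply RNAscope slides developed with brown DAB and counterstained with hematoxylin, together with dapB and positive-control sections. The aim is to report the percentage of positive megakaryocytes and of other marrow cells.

The chromogen here is DAB, which makes brightfield the correct readout. With RNAscope Red, weak marrow signal can be overlooked in brightfield and revealed through a TRITC filter, because that product fluoresces. DAB does not, so the filter would uncover no extra dots.

1. Inspect the positive control first, because degraded RNA can leave expressing cells blank.

2. Photograph the target and dapB sections in brightfield at 40x with identical settings, so that their dot counts are comparable.

3. Identify cells by morphology and count the brown dots in each. Include the small cells, because the darkest population need not be the only one expressing.

4. Set a cutoff from dapB to allow for nonspecific deposit. One that fewer than 1% of control cells pass is a reasonable start.

5. Record cells below the cutoff as not detected, since the assay has a detection limit.

6. Keep dots per cell separate from percent positive, because they answer different questions, and report both directly from the brightfield images.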